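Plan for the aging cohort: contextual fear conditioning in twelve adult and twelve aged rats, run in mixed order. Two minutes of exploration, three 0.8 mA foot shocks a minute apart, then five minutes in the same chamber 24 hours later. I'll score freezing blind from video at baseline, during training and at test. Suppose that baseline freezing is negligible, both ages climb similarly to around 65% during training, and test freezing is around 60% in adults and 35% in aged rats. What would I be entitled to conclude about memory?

I could conclude that aged rats have poorer 24-hour contextual fear memory, provided the gap holds up against between-animal variation. Could they simply feel the shock less, or be less able to freeze? Either should also have lowered freezing during training, yet both ages climbed similarly to about 65%. Negligible baseline freezing argues against pre-existing immobility, while mixed order and blind scoring protect the comparison. Adults kept nearly all their response, whereas aged rats lost almost half. I'll test the age-by-phase interaction with the rat as the unit and report impaired long-term retention despite comparable freezing during acquisition, without assigning it specifically to consolidation or retrieval.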